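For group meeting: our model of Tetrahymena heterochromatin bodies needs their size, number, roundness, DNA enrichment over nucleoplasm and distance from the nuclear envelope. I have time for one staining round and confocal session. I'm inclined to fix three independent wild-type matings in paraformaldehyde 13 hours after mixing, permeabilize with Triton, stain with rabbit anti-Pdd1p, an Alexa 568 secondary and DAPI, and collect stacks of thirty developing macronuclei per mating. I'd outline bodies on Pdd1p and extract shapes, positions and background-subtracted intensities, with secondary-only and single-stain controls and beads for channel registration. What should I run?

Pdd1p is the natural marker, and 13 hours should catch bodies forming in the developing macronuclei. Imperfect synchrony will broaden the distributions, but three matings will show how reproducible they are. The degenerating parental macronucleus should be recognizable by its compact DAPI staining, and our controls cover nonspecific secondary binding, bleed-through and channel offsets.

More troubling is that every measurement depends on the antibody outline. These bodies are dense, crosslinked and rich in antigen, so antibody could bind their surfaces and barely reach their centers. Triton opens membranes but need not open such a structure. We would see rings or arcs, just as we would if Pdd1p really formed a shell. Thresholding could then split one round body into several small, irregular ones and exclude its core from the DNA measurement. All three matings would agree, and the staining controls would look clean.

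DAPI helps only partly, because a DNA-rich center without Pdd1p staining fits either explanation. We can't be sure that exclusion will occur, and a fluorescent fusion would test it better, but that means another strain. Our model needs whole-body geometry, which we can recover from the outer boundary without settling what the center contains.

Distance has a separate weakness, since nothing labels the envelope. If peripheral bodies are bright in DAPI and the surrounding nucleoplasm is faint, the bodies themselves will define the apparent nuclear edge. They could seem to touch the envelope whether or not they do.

All of this assumes that DAPI brightness follows DNA content. Would anything in our stacks tell us if the dye stained this chromatin differently from nucleoplasm? Only a label that recognizes DNA another way could. No general principle predicts what happens here, and we have only limited experimental evidence to go on: Pdd1p bodies tend to be DAPI-faint although anti-DNA antibody labels them intensely. Their DNA is probably concentrated, so DAPI could reverse our answer. Measuring both signals within identical outlines would expose the disagreement.

We'll run the three matings with a mouse antibody against double-stranded DNA, detected in far red, as our main DNA label. A DNase-treated aliquot should lose that signal, and an aliquot lacking this primary will test for cross-reaction with the Pdd1p stain. We'll segment filled outer contours on Pdd1p alone and report enrichment as relative antibody staining, with DAPI alongside. Distances will be measured to the hole-filled nuclear outline, thresholded to include faint nucleoplasm, without claiming contact with the envelope.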